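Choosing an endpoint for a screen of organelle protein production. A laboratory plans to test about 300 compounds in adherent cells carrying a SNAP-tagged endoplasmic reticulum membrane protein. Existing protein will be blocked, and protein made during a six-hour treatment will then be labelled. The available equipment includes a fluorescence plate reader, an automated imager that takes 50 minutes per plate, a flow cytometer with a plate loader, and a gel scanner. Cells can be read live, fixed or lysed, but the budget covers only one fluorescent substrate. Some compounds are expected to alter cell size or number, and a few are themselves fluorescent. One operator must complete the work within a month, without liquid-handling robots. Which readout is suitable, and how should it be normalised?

I would use the imager on fixed cells, since it measures cell number and size alongside labelling. Duplicates fit on eight 96-well plates, about seven hours of imaging.

Choose SNAP-Cell 647-SiR, as fewer compounds fluoresce in far red. Label at 1 to 3 µM for 30 minutes, wash out for 30, then fix and add Hoechst.

Report background-subtracted integrated intensity per cell, divided by cell area from brightfield or a whole-cell stain. Scale each plate between cycloheximide (0%) and vehicle (100%), and use nuclear counts to flag toxicity. Include wells labelled immediately after blocking to confirm the block.

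Retest hits without substrate to expose compound fluorescence, and without block to measure total protein. If cells segment poorly, use flow with scatter-matched gates, although detaching them adds work.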